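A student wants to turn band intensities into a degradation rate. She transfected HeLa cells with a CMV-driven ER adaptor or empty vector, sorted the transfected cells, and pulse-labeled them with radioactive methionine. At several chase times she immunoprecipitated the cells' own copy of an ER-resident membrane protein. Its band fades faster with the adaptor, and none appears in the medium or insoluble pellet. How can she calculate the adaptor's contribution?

Let L be the labeled protein and S the total substrate pool. Once labeling stops, L changes only through removal. Model a pathway of limited capacity as removing substrate at the rate VS/(K + S), where V is its maximum rate and K is the load giving half that rate. Labeled molecules take their proportional share, so:

dL/dt = −VL/(K + S).

When a substrate is overproduced from a CMV plasmid, S may far exceed K, and fractional loss becomes tiny even with abundant adaptor. This is the probable, though unproven, reason that weaker substrate promoters can reveal degradation.

Here the substrate is endogenous, and CMV drives only the adaptor. There is no added substrate load to reduce, so ordinary analysis applies. With S approximately steady, V/(K + S) is a constant k, giving:

ln[L(t)/L(0)] = −kt.

She should subtract background, plot this logarithm against time, check linearity, and take the negative slope for each condition. The adaptor's contribution is k(adaptor) − k(empty vector), and each half-life is ln(2)/k.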